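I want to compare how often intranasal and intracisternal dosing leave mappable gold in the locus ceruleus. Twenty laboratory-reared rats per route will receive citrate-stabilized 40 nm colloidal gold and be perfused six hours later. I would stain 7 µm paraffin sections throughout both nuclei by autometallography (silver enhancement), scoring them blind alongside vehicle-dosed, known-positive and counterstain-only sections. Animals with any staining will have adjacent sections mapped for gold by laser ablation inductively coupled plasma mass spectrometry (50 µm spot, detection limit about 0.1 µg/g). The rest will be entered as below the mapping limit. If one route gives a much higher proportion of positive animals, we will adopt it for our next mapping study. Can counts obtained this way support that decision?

Your counts depend on the stain catching the animals that mapping would have called positive, since unstained animals never reach the instrument. If the stain were the less sensitive method, a route leaving thinly spread gold could lose to one leaving clumps, even though both were mappable.

The two sensitivities can be compared roughly. A 50 µm spot through a 7 µm section contains about 14 ng of tissue, so 0.1 µg/g corresponds to about 1.4 fg of gold. One 40 nm particle weighs about 0.65 fg, which puts your mapping limit at around two particles per spot. Silver enhancement can grow a single particle of this size into a visible grain, and a region at the mapping limit would contain about a thousand particles per square millimetre of section. The screen should therefore reveal gold at and below the level you can map, and your known-positive sections will show whether development worked.

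Sampling could matter because staining and mapping use different sections. However, you are staining throughout both nuclei, so a miss would require gold to be confined to the unstained sections. That could happen for a stray deposit, but hardly for a distribution worth mapping. Any gold lost during perfusion or embedding is lost to both methods, so it would not make the screen reject mappable tissue.

In the other direction, silver can develop on other metal deposits or form background precipitate. Vehicle sections reveal that background, counterstain-only sections reveal pigment, and every stained animal then faces a gold-specific measurement. False staining would cost instrument time without adding a confirmed positive. Gold along the nearby fourth ventricle should also be distinguishable, since the stained sections show its position and the nucleus spans several laser spots.

Finally, twenty rats per route would leave a modest difference uncertain, but can resolve the large one you require, such as 15 against 5.

Yes, these counts can support choosing the route that more often leaves mappable gold at six hours. Go ahead as planned.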